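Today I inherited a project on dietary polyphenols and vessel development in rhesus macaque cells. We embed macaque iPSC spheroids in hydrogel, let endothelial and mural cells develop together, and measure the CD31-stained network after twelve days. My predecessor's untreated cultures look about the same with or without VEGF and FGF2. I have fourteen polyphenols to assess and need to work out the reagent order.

A final network image records the outcome of a process that can take different routes. Added VEGF and FGF2 encourage sprouts to leave the spheroid. Without them, vessels assemble inside it, probably supported by the cells' own factors. Matching endpoints therefore do not imply matching responses, and a compound may destroy one kind of network while sparing the other.

So the growth factors stay on my order. After induction, I will give each polyphenol on days 2–12 both without supplements and with 50 ng/mL VEGF plus 20 ng/mL FGF2, renewing every three days. Every plate will carry both media and vehicle wells for each. I will judge area and branching against the matching vehicle and its variability, note sheets, rounded cells and absent endothelium, and keep hits from either side. Any claim of medium dependence will need a compound-by-medium interaction across separate differentiations.

Applying this to macaque cells is an extrapolation. I will first stain spare gels around day 6 to check that supplements increase sprouting, then confirm that both conditions finish with networks.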